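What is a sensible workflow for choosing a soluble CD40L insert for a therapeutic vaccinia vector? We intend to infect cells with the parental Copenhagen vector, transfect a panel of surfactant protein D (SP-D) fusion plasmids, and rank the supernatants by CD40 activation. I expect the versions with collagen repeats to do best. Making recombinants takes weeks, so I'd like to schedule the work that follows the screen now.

**Best answer:** Schedule two builds if a collagen version wins, because the best plasmid can make the weaker virus.

With Copenhagen in HeLa cells, using pH5R at the thymidine kinase locus, fusions containing the 12-repeat segment G79–P114 are more active in the screen at similar expression. As recombinants, they yield less protein and give much less active supernatant than a collagen-free linker design. Why the yield falls isn't settled.

Alongside your winner, make a virus encoding, in order, a signal peptide, human SP-D A21–S45 and D223–E252, a 12-residue glycine-serine linker and the CD40L ectodomain. This sidesteps the low yield, though it doesn't repair the collagen design. Seed cells identically, infect at a multiplicity of 0.1, and collect the medium at 48 hours. Compare CD40 activation and check secreted protein by immunoblot.

If your segment, cassette or cells differ, either design could come out ahead, and comparing the winner with a structurally different runner-up as viruses is how you find out. Let the recombinants' output decide which insert you keep.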